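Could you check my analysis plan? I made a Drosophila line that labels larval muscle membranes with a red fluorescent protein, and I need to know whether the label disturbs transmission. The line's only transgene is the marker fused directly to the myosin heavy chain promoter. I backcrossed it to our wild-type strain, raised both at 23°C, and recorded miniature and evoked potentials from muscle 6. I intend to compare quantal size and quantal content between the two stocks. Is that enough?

The standard approach is to compare transgenic larvae with wild type, and its weakness appears when expression depends on a muscle Gal4 driver. That driver can itself reduce quantal size and increase release, particularly near 30°C, and the transgene then gets the blame. Your marker runs directly from a muscle promoter, so there is no Gal4 to shift the baseline. Rearing at 23°C also avoids the heat that can limit compensation. Go ahead with your two groups.

First, apply identical resting potential and input resistance criteria to both stocks. Next, calculate quantal content at every junction as the mean evoked amplitude divided by the mean miniature amplitude. Then compare miniature amplitude, miniature frequency, evoked amplitude and quantal content with wild type, allowing for junctions that came from the same larva.

Report confidence intervals, since calling the label harmless means excluding changes large enough to matter. If you find a difference, you can attribute it to the marker or its insertion site.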